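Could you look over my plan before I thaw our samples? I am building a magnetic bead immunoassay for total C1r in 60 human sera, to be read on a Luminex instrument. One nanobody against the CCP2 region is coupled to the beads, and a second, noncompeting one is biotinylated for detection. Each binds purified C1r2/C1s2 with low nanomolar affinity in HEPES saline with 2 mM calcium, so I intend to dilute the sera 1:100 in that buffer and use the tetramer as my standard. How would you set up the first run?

Change the diluent first, leaving out the calcium and adding 5 mM EDTA. Almost all serum C1r is held with C1s and C1q in the calcium-dependent C1 complex, which probably covers your epitopes. Your affinity measurements lacked C1q and used one nanobody at a time, so your standards could look excellent while the sera read near blank. Do not count on a hundredfold dilution to release C1r, even if an equilibrium calculation predicts it.

1. Make PBS with 0.05% Tween-20 and 0.5% BSA, including 1 mL of 0.5 M EDTA per 100 mL.
2. Dilute a few sera 1:100 in it, then continue diluting in the same buffer to reach your standard range. A serum at 50 µg/mL is still at 500 ng/mL after the first step.
3. Make the standards in this buffer too. Multiply tetramer mass by 0.52 to express it as C1r.
4. Start with two hours of capture at 37 °C, shaking the beads. Wash, then detect with your biotinylated nanobody and streptavidin-phycoerythrin as usual.
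5. Compare samples loaded immediately with samples held in EDTA for one hour at 4 °C. The extra hour may prove unnecessary.
6. Run both serum and purified C1r with and without EDTA. If only serum gains signal, you are uncovering hidden protein.
7. Check that extra EDTA brings no further gain, that matched EDTA plasma agrees with treated serum, and that different dilutions give the same corrected concentration.
8. Include C1r-depleted serum and purified C1s to catch cross-reactivity. Both should be close to background.

Do these checks before committing all 60 sera. Support for this treatment is limited to one nanobody pair on plates, and complete recovery is unproven. Good spike recovery will not settle the matter, because the beads may find added C1r while missing the donor's own. Keep EDTA out of any aliquots intended for C1 activity measurements.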